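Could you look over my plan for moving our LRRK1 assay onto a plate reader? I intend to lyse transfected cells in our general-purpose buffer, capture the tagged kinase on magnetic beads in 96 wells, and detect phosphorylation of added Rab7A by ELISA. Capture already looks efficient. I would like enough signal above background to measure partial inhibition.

LRRK1 captured from 1% Triton X-100 lysates has low activity even when the yield is normal, whichever instrument reads the product. Check your buffer, substitute 0.3% CHAPS or 1% digitonin, and remove any Triton from the plate washes. This effect has had little replication, so devote your first plate to matched lysates in each detergent, comparing product per unit of kinase with recombinant LRRK1. For confirming inhibition by blotting cellular phospho-Rab7A, use Triton throughout, as the other two extract only around half as much Rab7A.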